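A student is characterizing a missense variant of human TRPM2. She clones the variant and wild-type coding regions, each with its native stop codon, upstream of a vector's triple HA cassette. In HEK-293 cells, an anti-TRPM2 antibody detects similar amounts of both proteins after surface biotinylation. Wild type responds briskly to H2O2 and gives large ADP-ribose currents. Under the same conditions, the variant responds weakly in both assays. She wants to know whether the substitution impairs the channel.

**1. When can a vector like this make a healthy channel look defective?**

It does so when translation continues from human TRPM2 into all three HA repeats. That fusion arrives at the plasma membrane but loses nearly all its H2O2 response and much of its ADP-ribose current, probably because the neighboring NUDT9H domain is disturbed. Placing a stop directly after the first repeat recovers most of the function.

**2. Could that be happening in her cells?**

No. Both inserts retain the native stop codon, so translation ends before the cassette and neither protein carries a tag. The vigorous wild-type responses agree with this. She has nothing to shorten or reclone.

**3. How should she analyze and interpret her data?**

She should make the ordinary comparison. She divides each cell's peak current by its capacitance, then compares current densities and calcium responses across independent transfections. Reproducibly weaker responses with similar surface abundance mean that the substitution impairs the function of channels at the membrane.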